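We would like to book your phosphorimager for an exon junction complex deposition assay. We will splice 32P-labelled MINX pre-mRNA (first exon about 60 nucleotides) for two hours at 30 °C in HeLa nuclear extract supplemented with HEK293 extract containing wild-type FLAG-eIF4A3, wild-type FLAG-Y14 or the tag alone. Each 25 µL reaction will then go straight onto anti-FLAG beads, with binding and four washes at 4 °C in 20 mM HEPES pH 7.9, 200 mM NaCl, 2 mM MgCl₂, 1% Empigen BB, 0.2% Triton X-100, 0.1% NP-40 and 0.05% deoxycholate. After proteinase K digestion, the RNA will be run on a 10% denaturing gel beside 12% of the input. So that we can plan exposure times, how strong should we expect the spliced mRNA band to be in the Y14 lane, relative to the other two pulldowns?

The Y14 signal depends on whether a complex is deposited, whether tagged Y14 enters it, and whether it survives the washes. Deposition occurs about 20 to 24 nucleotides upstream of the exon junction, so a 60 nucleotide first exon leaves ample room. MINX splices efficiently, and two hours should give plenty of product. Y14 needs MAGOH, but wild-type protein expressed in HEK293 cells can pair with the endogenous partner. Competition from untagged HeLa protein affects both baits and gives no particular reason for Y14 to fail.

The strongest concern is the 1% Empigen BB, a zwitterionic detergent that disrupts many protein interactions. Since eIF4A3 grips the RNA directly while Y14 is attached through protein contacts, selective loss of Y14 might seem likely. However, eIF4A3 holds RNA stably because MAGOH and Y14 lock it in its closed, nucleotide-bound state. Stripping them off would tend to release the RNA from eIF4A3 too. The assembled core is also unusually stable, and cold washes with magnesium and only 200 mM NaCl favour its survival. The detergent is more likely to remove peripheral factors and background than to separate these two baits. The absence of added ATP in the washes is harmless because the nucleotide is trapped inside the complex.

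The Y14 lane should therefore show a clear spliced mRNA band of the same order as the eIF4A3 lane, plausibly within two- to threefold, and far above the tag-only lane, which should be nearly blank. Spliced mRNA should be enriched over pre-mRNA relative to the input. Confidence is fairly high in this pattern and lower in the exact ratio, which depends on bait expression and incorporation. A single exposure should serve all three pulldowns, and overnight is a reasonable booking for freshly labelled RNA.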